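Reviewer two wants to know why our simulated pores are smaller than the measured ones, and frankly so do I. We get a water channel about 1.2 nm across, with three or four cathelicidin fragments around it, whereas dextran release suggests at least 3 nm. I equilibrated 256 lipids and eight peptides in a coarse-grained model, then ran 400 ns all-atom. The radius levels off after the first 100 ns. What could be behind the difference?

Most likely you have simulated a small, early pore, while dextran reports the largest openings formed over minutes. The plateau only shows that this arrangement is locally stable. I would consider these causes, in order:

1. Too few peptides reach the rim. Recruitment can take many microseconds, so the atomistic run largely inherits the coarse-grained arrangement. Build 3 to 4 nm pores with six, eight and twelve rim peptides, hold them open for about 100 ns, then release three replicas each for 0.5 to 1 µs.

2. The patch limits growth. Yours is only about 9 nm wide, with few spare peptides to maintain the surface crowding that drives expansion. Use 512 to 1,024 lipids at the experimental bound peptide-to-lipid ratio, with semi-isotropic pressure coupling.

3. The assay overstates the stable pore size. Dextrans are flexible and polydisperse, and can escape through transient ruptures. Compare 4, 10 and 40 kDa dextrans, and check vesicle integrity by light scattering. Similar release of all three suggests large defects or rupture.

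4. The models disfavour pores, as Martini commonly does. Try a second atomistic force field if the larger constructs all shrink.

The quickest informative test is a prebuilt pore in the larger patch. If it persists, preparation or system size probably limited the original. Tell the reviewer that 1.2 nm describes the state sampled and is not an upper bound.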